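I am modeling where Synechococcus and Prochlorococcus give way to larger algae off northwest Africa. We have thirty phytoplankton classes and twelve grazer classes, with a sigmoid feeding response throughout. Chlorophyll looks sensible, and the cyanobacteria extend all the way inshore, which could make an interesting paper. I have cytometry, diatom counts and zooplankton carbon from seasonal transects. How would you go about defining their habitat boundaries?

I would first test whether your feeding curve creates that inshore range. A common sigmoid response gives a shared low-food refuge, which probably overprotects cyanobacteria. They can then outweigh diatoms in freshly upwelled water without spoiling your chlorophyll.

Replace it with a cutoff that grows with the consumer: T = 0.012·V^0.27 mmol C/m³, for grazer volume V in µm³. A 100 µm³ flagellate will then keep eating down to about 0.04, while a large copepod stops near 3.

For each grazer, total the prey weighted by size preference, subtract T and set negative values to zero. With that excess X, compute specific ingestion as gmax·X/(X + k)·(1 − exp(−ΛX)) and distribute it among prey. Keep your maximum rate gmax and half-saturation constant k, and use Λ = 1 m³/mmol C.

Run otherwise identical versions with a coefficient of 0.025 and a uniform cutoff. This relationship is provisional, so let your transects decide through group biomass, seasonal order and zooplankton carbon relative to phytoplankton carbon. Draw the boundaries afterward.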